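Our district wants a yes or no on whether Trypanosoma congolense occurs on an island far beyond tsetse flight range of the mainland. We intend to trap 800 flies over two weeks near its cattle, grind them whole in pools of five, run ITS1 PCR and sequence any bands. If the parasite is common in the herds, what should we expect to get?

Grinding whole animals mixes what lives in them with what they have lately eaten, and the assay credits them with both. In tsetse, DNA from swallowed trypanosomes reportedly survives up to eight days in the abdomen, though only a day in the head. Anyone estimating how many flies are infected should therefore extract just the head and proboscis.

Some of your positives may well be such residue. To mislead, though, it has to be taken as evidence about the fly's own infection, and you are asking only whether the parasite is on the island. Your flies feed there, so a swallowed parasite answers that as well as an established one.

Expect some positive pools, arising from both sources. Grind the flies whole as intended, and report a sequence-confirmed positive as a yes.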